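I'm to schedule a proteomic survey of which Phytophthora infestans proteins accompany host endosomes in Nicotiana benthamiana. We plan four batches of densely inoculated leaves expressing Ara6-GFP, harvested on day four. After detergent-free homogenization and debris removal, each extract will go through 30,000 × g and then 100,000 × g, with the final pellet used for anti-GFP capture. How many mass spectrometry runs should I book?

The count depends on what I call a sample. We want an inventory of a whole population, but collect only what reaches the last tube. Anything held up earlier is undercounted, and consistently enough that the replicates will still agree. It reminds me of measuring bacterial films by dissolving out their stain: dye that stays on the glass never gets read, and precise numbers can conceal a real difference.

Here the material held up is the 30,000 × g pellet, which probably includes the larger loaded endosomes. Our list would be short of effectors, and I might take their absence for biology.

In this host and pathogen, that slower pellet is the main source of effectors co-purifying with Ara6 or clathrin. The faster one gives little, even when both look promising on crude blots. I'll therefore resuspend the slower pellets without detergent and capture those first. Few cargoes have been examined, so a survey should include separate captures from the faster pellets too. That makes eight runs, plus matching controls. I'll compare equal tissue amounts, as total cargo and cargo per captured Ara6, and if instrument time is short, the slower pellets get the slots.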